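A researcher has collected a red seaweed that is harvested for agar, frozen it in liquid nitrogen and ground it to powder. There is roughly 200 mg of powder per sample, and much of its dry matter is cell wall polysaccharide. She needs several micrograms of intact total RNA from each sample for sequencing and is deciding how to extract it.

**Which extraction should she try first?**
She should lyse quickly in guanidine, spin out debris, add ethanol and purify on a silica column. A standard plant RNA kit does this.

**Doesn't all that polysaccharide call for CTAB/LiCl or a specialist kit?**
No. CTAB mainly benefits phenolic-rich brown seaweeds. In agar producers, fast RNase inactivation probably matters more, and lengthy precipitation loses RNA.

**What should she expect?**
Columns should recover roughly four or more times as much as CTAB, generally more intact. Evidence covers few species, so she should check with triplicate extractions.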